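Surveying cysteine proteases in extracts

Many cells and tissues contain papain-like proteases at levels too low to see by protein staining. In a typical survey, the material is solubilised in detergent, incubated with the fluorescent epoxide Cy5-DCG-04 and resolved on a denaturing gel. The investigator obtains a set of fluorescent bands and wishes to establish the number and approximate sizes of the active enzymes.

The most important preparation is to hydrolyse the probe. As normally supplied, it bears an ethyl ester next to the epoxide. This aids entry into cells, whose esterases remove it, but an extract has no membrane barrier and may remove it inefficiently. Simply diluted in DMSO, the ester can give a pattern dominated by nonspecific bands, inflating the count and concealing weak targets. Higher doses and longer incubations may make matters worse, and inhibitor controls identify the background without clearing it. The free acid can be more selective, probably because its carboxylate helps orient it in the active site.

1. Prepare the acid freshly from 1 µl of 1 mM DMSO stock, 8 µl of water and 1 µl of 100 mM NaOH. Incubate for one hour at room temperature, protected from light. Do not extend this, as alkali can attack both epoxide and dye.
2. Meanwhile, adjust the extract to 50 mM sodium acetate, pH 5.5, with 2 mM DTT. Treat a control portion for 30 minutes with 10 µM ALLN or E-64.
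3. Dispense 0.5 µl of the 100 µM acid into each 50 µl reaction. This yields 1 µM probe and only 0.1 mM NaOH, which is readily buffered.
4. Label for one hour at room temperature, again protected from light.
5. Stop by heating in reducing SDS sample buffer, then electrophorese and scan. Score only inhibitor-sensitive bands.

The advantage has been seen only qualitatively, in malaria parasite extracts, and particular proteases may favour either form. For unfamiliar material, load four lanes equally, with ester and acid each in the presence and absence of competitor. The acid should preserve sensitive bands and weaken insensitive ones. Faint targets call for a time course to maximise competed signal relative to background. If targets are lost, examine the probe by mass spectrometry, where correct hydrolysis appears as a decrease of 28 Da.

Abundant proteases may not require hydrolysis, and intact cells are better labelled with the ester.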